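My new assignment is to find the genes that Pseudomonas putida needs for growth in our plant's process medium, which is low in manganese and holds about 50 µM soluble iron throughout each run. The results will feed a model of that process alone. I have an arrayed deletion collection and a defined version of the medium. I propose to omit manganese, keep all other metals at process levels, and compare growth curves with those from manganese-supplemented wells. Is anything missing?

A rushed hit list would mix up mutants that need more manganese with mutants that grow badly everywhere, so the supplemented wells are essential. I also wondered whether the iron would cost me hits. It does hide the defect of Staphylococcus aureus ΔrsaC, which grows poorly without manganese, iron and zinc but recovers with only 1 µM iron. Something similar might occur in Pseudomonas. If I were asking whether a gene ever matters during manganese shortage, I would need an iron-free condition before rejecting it.

But our process always has about 50 µM iron, and the model covers nothing else. A mutant that grows normally at that iron level is correctly scored as normal for our purposes. Removing iron could fill my list with defects that the plant never encounters.

So I'll prepare one batch of defined medium without manganese, holding iron, zinc and everything else at process concentrations. I'll check that residual manganese is as low as it is in the process, then split the batch and supplement half with manganese.

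I'll preculture the collection in the low-manganese medium to reduce carryover and inoculate both versions at the same starting density. Every plate will carry wild type and uninoculated wells, and I'll run independent replicate cultures under matching temperature and aeration.

For each mutant, I'll divide its growth rate by that of wild type in the same medium, and do likewise for final density. A ratio that is low without manganese and recovers with it marks a manganese-dependent hit. Mutants that are equally poor in both go to the modellers as general growth defects. I'll retest hits from fresh colonies and complement the ones that matter most.

The list will be titled as genes needed under low manganese with plentiful iron. I'm going ahead with manganese as the only omission.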